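When you sequence spontaneous suppressors from a selection that also acts on normal cells, the gene mutated in every isolate may not be the suppressor. In Listeria monocytogenes EGD-e, motile escapers of a nonmotile rsbX deletion carry mutations in the flagellar switch gene fliM after four days in soft agar (BHI, 0.3% agar, 23°C). So do isolates from wild-type colony edges. Each escaper also carries a lesion in the SigB stress pathway, but these are scattered across several genes. Comparing escapers only with their parent and counting hits per gene therefore favors a gene that mutates even without the defect.

The scattered lesions are probably the suppressors, lowering the excess SigB activity caused by losing rsbX. The fliM mutations probably reflect adaptation to the assay. They may simply improve spreading in either background, or they may also act with the SigB-pathway lesions to allow escape.

To distinguish suppression from adaptation to the assay:

1. Take several independent wild-type colonies through the same selection and pick their edges identically. Unselected wild type cannot reveal adaptation.

2. Sequence these isolates alongside independent escapers and both parents. If you already have a recurrent candidate, start by sequencing just that gene in the controls.

3. Compare backgrounds by gene, since the substitutions can differ. New mutations in selected wild type show that recurrence does not require the defect. Finding none favors a mutant-specific role, but only weakly with few isolates.

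4. Group the escapers' changes, including large deletions, by pathway, and look for convergence that would counteract the defect. Rank genes also hit in wild type lower, but keep them in this analysis, because a true suppressor can benefit wild type too.

5. Rebuild the candidate and the shared mutation separately and together in the unselected mutant, and put the shared one into wild type. Score early, before new mutants emerge. Spotted from an overnight culture, the rsbX deletion stays nonmotile for only about a day.

Don't assume that the fliM pattern carries over to other strains, species, media or selections. Check first with selected wild type.

Crediting the recurrent gene is still right when its allele, rebuilt alone in the mutant, restores the phenotype before new mutants can emerge. Comparison with the parent is also enough when that gene holds the only change in several independent, stable escapers, with deletions and rearrangements checked. Otherwise, sequence wild type from the same selection and look for pathway convergence before deciding which mutation to credit.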